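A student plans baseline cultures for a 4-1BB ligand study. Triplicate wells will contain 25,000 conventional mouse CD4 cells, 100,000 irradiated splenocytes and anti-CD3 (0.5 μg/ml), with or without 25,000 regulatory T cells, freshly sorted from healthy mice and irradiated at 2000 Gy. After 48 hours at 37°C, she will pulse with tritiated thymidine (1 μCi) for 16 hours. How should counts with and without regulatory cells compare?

At a one-to-one ratio, with soluble anti-CD3 and accessory cells, healthy regulatory cells would ordinarily reduce thymidine incorporation strongly, by roughly 70 to 90 percent. To do so, they must survive, become activated, consume interleukin-2 and restrict costimulation over the first day or two. The question is whether they can do that after the stated dose.

Lymphocyte division is usually stopped with about 20 to 30 Gy, so 2000 Gy is up to a hundred times the usual dose. At roughly 30 to 40 double-strand breaks per cell per gray, it would produce 60,000 to 80,000 breaks, compared with 600 to 800 at 20 Gy. Suppression does not require division and can survive a conventional dose, but fresh lymphocytes this badly damaged should lose function and die within hours to a day. The pulse runs from 48 to 64 hours, leaving responders ample time to escape any brief inhibition. Delivery is also telling: at roughly 1 to 5 Gy per minute, irradiation would take 7 to 33 hours. The intended dose was probably 2000 rad, which is 20 Gy.

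The dying cells might depress counts nonspecifically, but 25,000 of them add only a quarter to the 100,000 irradiated splenocytes already present, many of which will also die. That is unlikely to imitate strong suppression, and they will incorporate essentially no thymidine themselves.

As written, counts should be high and about the same with and without regulatory cells, leaving no suppression for 4-1BB ligand to reverse. The student should check the units and use 2000 rad, with unirradiated regulatory cells alongside to confirm that activity survives. With that correction, the wells containing regulatory cells should give substantially lower counts.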